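When every deviation is accepted as real, a low error rate on plentiful ordinary material can manufacture more exceptions than nature supplies.

Viral RNA sequenced from a mosquito's artificial bloodmeal shows how. Occasional bases are read as changed, probably after oxidation in the blood. Across a whole genome, these pass the quality filters in sufficient numbers to make the sample look much too diverse.

Surveys of pikas, small mountain mammals, follow the same arithmetic. Observers now and then mistake stale droppings for fresh ones or misplace a call. Summed over visits and kinds of sign, those slips populate deserted ground.

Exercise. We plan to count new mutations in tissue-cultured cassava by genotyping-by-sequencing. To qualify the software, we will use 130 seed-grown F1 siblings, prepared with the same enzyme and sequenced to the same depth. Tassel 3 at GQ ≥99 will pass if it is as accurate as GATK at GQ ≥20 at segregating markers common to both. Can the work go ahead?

Solution. Rare events will be counted with no measure of false alarms on unchanged material, so background error will join the count. Homozygous sites correspond to unmutated bases and deserted plots, and miscalled heterozygotes will read as mutations. Tissue culture would seem more mutagenic than it is.

The qualification needs changing. Tassel 3 can pass this test yet report about thirty times more spurious SNPs, though that ratio is thinly supported. The excess sits at monomorphic sites. Classify all the family's sites as AA×AA (heterozygosity below 0.2), AA×aa (above 0.8), or otherwise AA×Aa or Aa×Aa (minor allele frequency up to or above 0.37). Count errors separately in each, and use the minor-allele calls in AA×AA to judge each caller's false alarms.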